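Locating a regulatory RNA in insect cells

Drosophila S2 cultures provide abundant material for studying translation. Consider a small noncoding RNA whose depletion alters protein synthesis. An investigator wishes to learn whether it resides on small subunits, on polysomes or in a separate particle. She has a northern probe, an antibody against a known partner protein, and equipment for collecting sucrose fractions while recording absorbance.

The customary approach is to fractionate a native or lightly fixed lysate and trust it if the peaks are crisp. However, crisp peaks show only that the ribosomes held together. A fragile passenger may already have fallen off.

Retaining one can require about 2% formaldehyde, applied to intact cells for 10 minutes at room temperature. That value rests on little evidence and needs checking in insect cells. Prepare a series at 0, 0.5, 1 and 2%, with one higher concentration, keeping cycloheximide present. Stop the reaction with 100 mM glycine, wash cold, and resuspend in hypotonic buffer with detergents. Sonication is now needed for lysis, and fixed polysomes survive it. Begin with five 10-second microtip pulses on ice.

Separate the cleared extracts on 10–50% sucrose and recover RNA after warm proteinase K digestion. Plot ribosomal target signal, meaning 40S and heavier, over total target signal against dose. Work where the curve levels, or just below the dose at which lysis deteriorates. Wider peaks are normal and can be identified by their rRNAs. Because heavy treatment can trap neighbors, follow an unrelated RNA too and seek support from a native pulldown.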